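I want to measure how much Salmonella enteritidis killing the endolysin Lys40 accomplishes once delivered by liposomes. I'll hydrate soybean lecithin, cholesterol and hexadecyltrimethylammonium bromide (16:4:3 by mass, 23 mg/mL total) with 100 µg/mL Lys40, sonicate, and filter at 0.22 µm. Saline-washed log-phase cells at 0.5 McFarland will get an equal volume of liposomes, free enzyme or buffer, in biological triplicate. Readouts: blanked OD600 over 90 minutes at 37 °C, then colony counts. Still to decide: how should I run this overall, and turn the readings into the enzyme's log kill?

Hexadecyltrimethylammonium bromide (CTAB) makes liposomes cationic, but it is also a membrane-disrupting antiseptic. The cells will receive roughly 1.5 mg/mL, far above bactericidal levels for free CTAB. Incorporation into bilayers reduces its activity, but substantial carrier killing is likely, so comparison with buffer cannot isolate the enzyme's contribution.

Add identically prepared empty liposomes, ideally also liposomes containing inactive Lys40. Dilute samples into a validated lecithin/polysorbate neutraliser before plating. Rely on counts, because liposome scattering and aggregation distort OD600.

For each replicate, the enzyme's added log kill is log10(CFU with empty liposomes) minus log10(CFU with loaded liposomes). If empty liposomes leave no countable survivors, reduce the CTAB and repeat.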